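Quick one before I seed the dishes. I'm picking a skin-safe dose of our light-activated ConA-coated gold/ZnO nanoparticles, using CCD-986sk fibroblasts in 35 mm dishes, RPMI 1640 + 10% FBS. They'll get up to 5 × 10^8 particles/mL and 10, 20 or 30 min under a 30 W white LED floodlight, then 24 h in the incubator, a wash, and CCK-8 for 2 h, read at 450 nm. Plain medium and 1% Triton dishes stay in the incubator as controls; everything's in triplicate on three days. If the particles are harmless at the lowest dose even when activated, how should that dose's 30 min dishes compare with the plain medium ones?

Let's check what CCK-8 takes for granted. It works best with soluble compounds that wash away and neither absorb at 450 nm nor react with the reagent. Gold/ZnO particles can absorb, scatter and stick to cells through ConA. But if we assume a diameter of about 100 nm, even the top dose is only roughly 1 to 5 µg/mL. At the lowest dose, after washing and with the lamp off, that is too little to shift the reading appreciably.

The comparison also assumes that the medium tolerates the treatment. RPMI was designed for a dark CO2 incubator, and its riboflavin absorbs the LED's blue light and can generate peroxide, which stays with our cells afterwards. Could that make harmless particles look toxic? RPMI has only about 0.5 µM riboflavin, so a shallow layer absorbs well under 1% of the blue light. At ordinary floodlight distances we might roughly expect micromolar peroxide, whereas substantial fibroblast loss in serum usually takes tens to hundreds of micromolar. A very close lamp or added HEPES would narrow that margin.

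Our illuminated dishes also spend half an hour losing CO2 and changing temperature. Fibroblasts generally recover from that within 24 hours, provided the lamp does not heat the medium above 37°C, which we can check in a spare dish.

So we should expect the lowest-dose, 30-minute dishes to read about the same as plain medium, perhaps slightly lower, and far above Triton. Since you have not seeded yet, add particle-free dishes for 30 minutes under the lamp. The incubator controls cannot separate lamp effects from particle effects, so if we do see a dip, those dishes will tell us whether to blame the dose.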